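A hasty reader would conclude that the protein TDP43 needs to form droplets to splice RNA, since replacing all the aromatic residues in its disordered segments impairs both. Yet two of them support splicing independently, and changing only the phenylalanines prevents droplets while largely sparing splicing. One alteration can remove two separate functions.

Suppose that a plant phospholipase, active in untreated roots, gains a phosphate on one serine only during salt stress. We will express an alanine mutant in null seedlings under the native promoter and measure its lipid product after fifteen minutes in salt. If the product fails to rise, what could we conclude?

We could conclude little, because one altered protein carries the argument, and any unintended damage would be credited to the intended change.

| Part | TDP43 | Plant enzyme |
|---|---|---|
| Change | Aromatics replaced | Serine replaced |
| Intended loss | Droplets | Phosphorylation |
| Extra loss | Splicing support | Possibly catalysis |
| Overstated need | For droplets | For phosphate |

This is only a suspicion here, and with a single residue we must vary the replacement instead of changing fewer positions. At Ser-505 of mammalian phospholipase D1, alanine reportedly destroys resting activity, whereas the bulkier glutamine spares it. Build both in the plant enzyme. Measure unstressed activity at matched expression, subtract the null background, and take into the salt experiment whichever matches wild type. If neither does, these mutants cannot isolate the phosphate's role.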